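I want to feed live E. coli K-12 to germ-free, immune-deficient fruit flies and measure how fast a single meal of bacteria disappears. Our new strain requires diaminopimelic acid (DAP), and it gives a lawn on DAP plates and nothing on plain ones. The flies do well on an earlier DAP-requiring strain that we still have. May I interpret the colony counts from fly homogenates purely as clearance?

Your plates leave open whether traces of DAP in the flies or their food could support division, which would make clearance look slower. Wash the new and earlier strains twice, then grow them side by side without DAP and across twofold DAP dilutions. Use duplicates and three independent runs to locate where each begins growing. If the new strain needs far less, assume it can multiply without reverting, and use the earlier one. Thresholds from other hosts cannot settle this, so also follow counts and survival in a pilot with your own flies.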